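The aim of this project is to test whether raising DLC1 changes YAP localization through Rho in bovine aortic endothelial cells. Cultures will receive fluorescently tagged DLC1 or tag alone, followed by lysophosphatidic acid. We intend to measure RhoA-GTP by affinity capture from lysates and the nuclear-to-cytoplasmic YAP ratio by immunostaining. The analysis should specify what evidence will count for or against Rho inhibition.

A lysate reports active RhoA summed across all cells and membranes, so it can remain high when one site is inhibited. In human umbilical vein endothelial cells (HUVECs), overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane while the pull-down still shows activation. This has not been established for bovine cells or lysophosphatidic acid, so we will use two assays.

1. We will express low amounts of the active-Rho sensor dT-2xrGBD with tag alone, wild-type DLC1 or the GAP-dead mutant R677E.
2. Tag-positive cells will be filmed by total internal reflection fluorescence (TIRF). Our starting schedule will be one image per 10 seconds, covering 3 minutes before stimulation and 12 minutes afterwards.
3. We will outline the footprint in every frame and divide its mean intensity by that cell's prestimulus mean. Vehicle and inert membrane marker recordings will check for drift and changing contact with the glass.
4. Groups will be compared at 2 minutes, unless pilot recordings of controls show that this agonist needs different timing. A reduced rise with wild type, but not R677E, will count as GAP-dependent inhibition.
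5. We will count expressing cells and sort if many are weak or negative, because those cells contribute to the lysate. Both assays will then be performed on matched cultures at the same poststimulus time.
6. If both detect inhibition, the pull-down will suffice for enriched cultures. If TIRF alone does, it will remain our readout, and we will report a basal-specific effect only where confocal imaging confirms recruitment at other membranes.

YAP will be analysed separately in all three groups. Its nuclear entry will not count against Rho inhibition, since thrombin still drives that entry in DLC1-overexpressing HUVECs. If either Rho assay shows GAP-dependent inhibition, we will proceed to test Rho as the link to YAP.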